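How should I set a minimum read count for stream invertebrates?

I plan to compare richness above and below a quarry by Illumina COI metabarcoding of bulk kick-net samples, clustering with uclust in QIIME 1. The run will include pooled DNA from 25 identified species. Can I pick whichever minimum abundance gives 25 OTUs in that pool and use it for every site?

Best answer: A threshold chosen that way could erase scarce invertebrates. With Illumina 16S, uclust plus ChimeraSlayer can leave several times too many OTUs in a lightly filtered mock, and severe thresholds can delete real members. That is a reason to check your COI data. Begin by discarding only OTUs with one or two reads, and look for all 25 species by name. If a large excess remains, examine it for chimeras and contamination, and recluster with UPARSE. Then try several thresholds on replicate stream libraries. Stay with light filtering unless a stricter setting also preserves the credible taxa that recur in those replicates.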